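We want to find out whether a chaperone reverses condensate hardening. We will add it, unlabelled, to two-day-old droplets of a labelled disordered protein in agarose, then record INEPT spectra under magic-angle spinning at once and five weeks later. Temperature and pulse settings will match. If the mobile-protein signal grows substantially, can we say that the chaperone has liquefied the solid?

Your two measurements may differ in a second property that feeds the readout, and its effect would be credited to the one you care about. Brain imagers meet this when relating diffusion MRI to how widely nerve fibres fan out. Fanned regions tend to have less myelin too, so the slope carries both effects and can support the wrong explanation.

Here, the entangled properties are how much protein is mobile and how quickly it moves. Both raise INEPT, so an inactive chaperone could look effective.

Even untreated droplets can give stronger, sharper INEPT lines over weeks despite accumulating solid, probably because the protein left in the liquid tumbles faster. Reports are mixed, so age a chaperone-free sample alongside to see whether yours do. Follow rigid protein by cross-polarization in both, starting at packing, since solid can appear within hours. Give each signal its own curve, because INEPT may keep climbing after the other flattens. Measure proton and carbon T2 to correct INEPT areas for losses during transfer, and check supernatant gels for proteolysis. Claim reversal only if the rigid signal falls and the corrected mobile signal rises beyond any change in the control.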